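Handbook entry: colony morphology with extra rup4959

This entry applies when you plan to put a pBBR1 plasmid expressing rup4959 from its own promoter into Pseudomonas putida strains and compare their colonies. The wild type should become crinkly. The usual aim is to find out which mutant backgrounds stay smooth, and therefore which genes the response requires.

Use triparental mating, and retest every smooth clone with fresh plasmid.

1. Filter-mate recipient, donor and pRK600 helper overnight at 30°C, then select exconjugants while counterselecting E. coli. Rearrangement of some such plasmids has been reported following electroporation, but not conjugation.
2. Sequence each smooth clone's plasmid, because one bad codon can abolish crinkling.
3. Cure by unselected growth, confirm loss and mate again, separating host effects from plasmid effects.
4. Score at least 50 exconjugants on selective LB (48 hours, 30°C), because a few mutants give mixed types.
5. If smoothness persists with intact plasmid, proceed to complementation.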